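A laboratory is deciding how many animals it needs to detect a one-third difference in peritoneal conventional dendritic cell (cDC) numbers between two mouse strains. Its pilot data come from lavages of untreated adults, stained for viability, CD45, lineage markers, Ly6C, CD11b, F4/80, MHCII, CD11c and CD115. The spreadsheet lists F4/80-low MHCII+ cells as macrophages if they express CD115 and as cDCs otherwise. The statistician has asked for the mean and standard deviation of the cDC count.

Repeat the pilot with intracellular RELMα before calculating a sample size. In the resting peritoneum, F4/80-low MHCII+ cells bearing both CD115 and CD11c include apparent cDCs as well as monocyte-derived macrophages. The spreadsheet omits these cDCs, so its mean is too low and its standard deviation describes only part of the population. CD64 cannot separate the mixture, and CD206 does so incompletely.

Stain the surface markers cold, then fix, permeabilize and stain for RELMα, setting the threshold with a fluorescence-minus-one control. For each mouse, record the CD115− CD11c+ count C, the double-positive count D, and the RELMα+ fraction p of those double-positive cells. The cDC total is C + (1 − p)D, while pD joins the CD115+ CD11c− macrophages. Give the statistician the mean and standard deviation of the corrected totals. A fixed correction would hide variation in p between animals.

The assignment rests on limited evidence and holds at population level. Confirm in both strains that CD115− cDCs are essentially RELMα-negative and that CD115+ CD11c− cells stain positive.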